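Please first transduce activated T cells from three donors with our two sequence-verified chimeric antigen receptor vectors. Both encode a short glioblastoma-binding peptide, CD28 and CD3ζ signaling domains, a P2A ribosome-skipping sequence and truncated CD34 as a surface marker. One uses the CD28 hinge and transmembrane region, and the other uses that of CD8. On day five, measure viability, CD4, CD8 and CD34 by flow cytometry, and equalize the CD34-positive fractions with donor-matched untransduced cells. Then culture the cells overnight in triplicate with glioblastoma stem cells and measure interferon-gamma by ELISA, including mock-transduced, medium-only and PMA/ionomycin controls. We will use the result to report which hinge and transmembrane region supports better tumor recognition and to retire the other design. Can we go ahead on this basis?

Equal CD34-positive fractions would give each well the same number of transduced cells, but would those cells display the same amount of receptor? P2A yields two separate proteins from one transcript. After translation, each folds, travels and turns over independently, so CD34 can reach the surface while the receptor stays in the endoplasmic reticulum or is degraded. Sequence verification cannot exclude that.

Would such a mismatch affect both designs equally? I can't assume so, because the hinge and transmembrane region influences export, dimerization and stability, and it is the very part being changed. Suppose one receptor binds tumor well but barely reaches the surface. Its cells would be viable, CD34-positive and responsive to PMA/ionomycin, which bypasses the receptor, yet release little interferon-gamma against tumor. An abundant receptor that engages its target poorly would look identical. Does the distinction matter when simply picking a winner? Here it does, since the conclusion concerns recognition, and a design with a fixable expression defect could be permanently discarded.

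Could spontaneous signaling make one construct look better instead? It could raise interferon-gamma, but that would also appear in that construct's medium-only wells. Donor reactivity against the tumor cells would likewise appear with mock-transduced cells, so both are covered. What about donor variation? Each donor receives both vectors, and CD4 and CD8 proportions are measured, so a large, consistent difference would be informative, with the three donors as the replicates.

I would add one measurement before going ahead: stain the receptor itself on intact day-five cells, using a reagent against the shared peptide, and compare its frequency and intensity within the CD34-positive gate. I am confident that CD34 cannot establish this, though I can't predict whether the designs will differ. If surface levels are comparable, the ELISA can support the intended choice. If the weaker responder also displays less receptor, report an expression difference with recognition unresolved, and hold off retiring it.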